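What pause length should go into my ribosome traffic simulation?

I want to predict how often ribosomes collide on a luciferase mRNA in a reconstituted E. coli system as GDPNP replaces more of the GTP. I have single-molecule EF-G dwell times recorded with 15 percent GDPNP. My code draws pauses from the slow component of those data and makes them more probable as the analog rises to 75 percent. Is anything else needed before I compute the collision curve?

You need pause length to vary too, or you will probably underpredict collisions at the high end. Stalled EF-G is thought to swap nucleotides in place and leave once it catches GTP. More analog means more failed swaps and longer roadblocks.

For a provisional run, use τ ≈ τ0(1 + aR), with R the GDPNP:GTP ratio, τ0 the analog's own residence time, and a its relative capture efficiency. Your R goes from about 0.18 to 3, so a = 1 predicts pauses roughly three times longer. The formula is unvalidated and exchange is only inferred, so try half and double that prediction.

For the final curve, measure dwells at 15, 40 and 75 percent analog and with none, keeping total nucleotide unchanged. Select visits that produce a step, if you can identify them, and fit two exponentials per condition, correcting for bleaching. Feed the simulation each condition's slow lifetime and slow fraction. That fraction can fall well below the analog percentage. Keep a fixed pause length only if the measured lifetime stays flat.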